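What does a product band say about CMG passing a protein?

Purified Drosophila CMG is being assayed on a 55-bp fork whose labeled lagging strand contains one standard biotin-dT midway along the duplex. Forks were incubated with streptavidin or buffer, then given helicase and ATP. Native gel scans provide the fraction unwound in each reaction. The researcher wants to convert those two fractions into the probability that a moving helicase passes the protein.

Each product molecule requires two successive events: CMG loads, and then it unwinds the duplex. For bare DNA, write the yield as Y₀ = L₀U, where L₀ is the loaded fraction and U is the chance of finishing.

Now let f be the fraction of loaded forks still carrying protein when CMG arrives, and p the chance of passing it. Then Y = LU[fp + (1 − f)], giving

Y/Y₀ = (L/L₀)[fp + (1 − f)].

The simple ratio measures p when L = L₀ and f = 1. Loading is the larger concern, because pre-bound protein can halve the ratio even if p is near one. Steric hindrance is the presumed cause, inferred from mixing order. Meanwhile, streptavidin lowers f by dissociating from duplex biotin-dT, despite being stable on single strands. The procedure follows from these terms.

1. To equalize loading, incubate 50 nM CMG with 5 nM bare fork and 0.1 mM ATPγS at 37°C for two hours.
2. To bring f near one, add excess traptavidin next. Establish saturation beforehand by gel shift, starting with 5–10 minutes. Also pretest the bound duplex with free biotin and no CMG at the assay's time and temperature, changing the attachment if much is lost.
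3. Start unwinding with 2.5 mM ATP and excess free biotin, allowing 10 minutes at 30°C.
4. Stop with buffer containing 0.5% SDS, 20 mM EDTA and micromolar single-stranded competitor. Resolve the unheated products on a native gel.
5. Compare with protein-first and protein-free lanes. A deficit peculiar to protein-first belongs to L.
6. Verify that free biotin leaves the shifted fraction unchanged, that released strands retain traptavidin, and that a leading-strand block inhibits strongly.

Y/Y₀ now estimates passage within ten minutes. To detect pauses, add single-stranded competitor with ATP and sample over time. If a lag appears, compare melting with and without protein, since duplex stabilization can also delay CMG.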